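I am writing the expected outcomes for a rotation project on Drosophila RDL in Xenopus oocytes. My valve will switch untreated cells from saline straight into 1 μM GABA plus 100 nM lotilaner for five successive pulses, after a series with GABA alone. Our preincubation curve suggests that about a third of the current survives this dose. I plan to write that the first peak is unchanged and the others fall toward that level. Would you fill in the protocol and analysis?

That quick prediction would miss the direction of the first response and exaggerate the block that follows. Lotilaner potentiates when it first meets these receptors alongside low GABA. Write that peak one should reach roughly 130% of control, with the current sagging to slightly above control by 30 seconds. Peaks two through five should hold near 70%. Your curve describes receptors already exposed to drug and cannot supply these values.

Use the following protocol.

1. Build a GABA concentration-response curve and confirm that 1 μM lies around EC10 or lower. This leaves headroom for an increase and limits desensitization.
2. Start every run with a new oocyte and a drug-free chamber. Each cell offers only one first exposure, so make sure that the lotilaner line does not leak.
3. Deliver GABA for 30 seconds once a minute, five times, and check that the responses are steady.
4. Continue at that rhythm with your five mixed pulses, allowing no drug to arrive ahead of GABA.
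5. Calculate 100 × test peak / fifth control peak, and do the same with the 30-second currents. Summarize across cells by pulse number. Combining pulses one and two would give about 100% and conceal both effects.
6. Run fresh cells with 100 nM fipronil, which should already inhibit during pulse one. Run others with lotilaner's inactive enantiomer, which should stay within about 10% of control. Verify its chiral purity, especially before using high doses.
7. Reserve separate oocytes for potency, with about 75 seconds of preincubation at each concentration and GABA near EC50.

Expect the overshoot to vary substantially between cells. Its evidence base is small and limited to this drug, receptor and concentration pair, so test any other conditions directly. Movement from a potentiating position to a site that stabilizes the closed channel is only an untested explanation, and these recordings will not show whether potentiation occurs in treated parasites.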